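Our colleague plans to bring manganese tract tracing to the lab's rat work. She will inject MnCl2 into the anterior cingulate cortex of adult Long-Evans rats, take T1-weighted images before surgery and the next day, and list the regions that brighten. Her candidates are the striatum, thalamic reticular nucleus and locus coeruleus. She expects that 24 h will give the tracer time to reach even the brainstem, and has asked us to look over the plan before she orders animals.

The plan assumes that a region which has brightened stays bright. In male C57BL/6J mice injected in the cingulate, two of her three candidates do not. The reticular nucleus and locus coeruleus enhance by 6 h and fade by 24 h, while enhanced volume in the striatum keeps growing. The distant target therefore need not be the late one. Timing isn't established for rats, but she should check for the same behavior before treating a dim region as unreached.

We recommend a pilot with these steps.

1. Scan each rat before injection and at 30 min, 6 h and 24 h. The 6 h session is the main change, because later analysis cannot recover a signal that has gone. These times are a reasonable start, with no guarantee that they suit rats best.
2. Align the images and normalize their intensity. Average a small cube in every target on each side. The mouse width is 0.3 mm, which she should check against her voxels and anatomy.
3. Divide each mean by its 30 min value and compare 6 h with 24 h. This gives the direction of change, though not the peak time.
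4. Tabulate enhanced volume separately, as a region can dim without shrinking.
5. Check the locus coeruleus for leakage, since early signal beside the fourth ventricle might arrive through cerebrospinal fluid. In unsmoothed images from every session, compare the target, the ventricle and lining without known input with their pre-injection values. Sample fluid and lining clear of the target, and gauge scatter in a distant non-target region. If only the target rises beyond that scatter, leakage is less likely, although any fading remains unexplained. If fluid or lining rises too, she should call the route unresolved despite the known projection.

If every target holds or gains in the pilot, 24 h can be her only delayed scan. Otherwise, she should book 6 h for the whole cohort.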